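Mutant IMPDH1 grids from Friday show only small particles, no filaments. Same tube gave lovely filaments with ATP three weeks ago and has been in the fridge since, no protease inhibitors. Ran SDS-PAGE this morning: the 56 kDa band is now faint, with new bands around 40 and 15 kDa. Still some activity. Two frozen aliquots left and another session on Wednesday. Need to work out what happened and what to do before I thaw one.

Your protein has almost certainly been proteolysed in the fridge. The 40 and 15 kDa fragments add up to about full length, suggesting one main cut. Clipped protein can lose assembly yet retain activity, so retire that tube.

Thaw one aliquot on Wednesday morning, keep it on ice, and add an EDTA-free inhibitor cocktail and 1 mM fresh DTT. Spin for ten minutes and run a gel beside the old sample. If it's intact, add ATP as before (typically 1 mM for 10 to 15 minutes), confirm filaments by negative stain, and freeze grids straight away. Snap freeze the remainder in single-use portions. If the session starts early, do all this on Tuesday and store the grids.

If the protein is intact but won't assemble, try fresh, neutralised ATP and check the magnesium and the protein concentration after spinning, ideally with wild type as a control.

If it's already clipped, check the second aliquot. Should both be bad, repurify with inhibitors and freeze on the day you finish, because size exclusion is unlikely to separate nicked from intact oligomers. Any grids saved from three weeks ago could then fill Wednesday's slot.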